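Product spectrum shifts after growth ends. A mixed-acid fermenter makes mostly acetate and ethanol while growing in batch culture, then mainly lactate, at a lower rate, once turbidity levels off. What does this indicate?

It most likely indicates that the cells have switched from growth to maintenance metabolism. Making acetate and ethanol typically yields about three ATP per glucose, against two for lactate. Once growth stops, ATP demand falls and sugar use slows, but if uptake still exceeds what the acetate and ethanol branches handle, the surplus goes to lactate, which regenerates NAD in one step.

The pattern alone doesn't identify the trigger. There are three main candidates:

1. A nutrient other than sugar has run out, often nitrogen. Pyruvate and fructose 1,6-bisphosphate can then accumulate and activate lactate dehydrogenase, depending on the species. Supplying that nutrient should restart growth.
2. The pH has fallen, which both stops growth and favors lactate in many fermenters. More buffer or pH control should delay the switch.
3. Hydrogen, ethanol or other products have accumulated, making NADH harder to reoxidize. Flushing or a larger headspace helps with hydrogen, while less starting sugar limits the rest.

To tell them apart, measure pH and residual sugar at the plateau, then split the culture into untreated, nutrient-supplemented, neutralized and flushed bottles. See which resumes making acetate and ethanol. If none does, resuspend cells in fresh medium to test for soluble inhibitors. Calculate yields separately for each phase, because endpoint values blend the two.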